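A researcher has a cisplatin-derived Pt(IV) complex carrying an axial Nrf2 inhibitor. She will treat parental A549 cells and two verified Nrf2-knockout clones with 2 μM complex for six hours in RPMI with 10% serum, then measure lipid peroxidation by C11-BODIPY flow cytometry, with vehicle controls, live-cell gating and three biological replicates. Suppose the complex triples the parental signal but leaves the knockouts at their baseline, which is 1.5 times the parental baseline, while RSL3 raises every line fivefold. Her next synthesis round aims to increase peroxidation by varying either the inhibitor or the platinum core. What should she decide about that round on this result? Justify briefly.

Start by putting everything on one scale, with untreated parental cells at 1. Treated parental cells reach 3, while knockouts sit at 1.5 with or without complex. The tempting inference is that removing the target removes the effect, so the inhibitor drives peroxidation and deserves the synthetic effort.

A ceiling in the knockouts could mimic this, but RSL3 raises their signal fivefold, so both probe and oxidisable lipid have room to respond. A clonal accident is unlikely with two verified clones agreeing. Selective loss of oxidised cells through the live gate is also improbable after six hours, particularly as the larger RSL3 response remains visible.

The magnitudes are harder to explain. Complete loss of Nrf2 gives only 1.5, yet the complex gives 3. If platinum supplied the extra stress once Nrf2 was disabled, treated knockouts should also rise. Acute inhibition might exceed deletion because the clones have adapted, but that is an additional assumption.

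Now consider that Pt(IV) is a prodrug, which must be reduced to release both cisplatin and the axial ligand. A549 cells have defective KEAP1, so constitutive Nrf2 activity sustains their abundant glutathione and NADPH supply. Deleting Nrf2 may therefore slow activation of the complex as well as remove the inhibitor's target, although labs report mixed results on whether activation is affected. The knockouts would then stay flat whichever fragment causes peroxidation. RSL3 needs no reductive activation and cannot exclude this. Impaired release is a plausible risk, not an established fact, but it leaves the inhibitor, the platinum and their combination all viable as causes.

She should therefore postpone choosing a series, and first run the same assay with free inhibitor, cisplatin and both together in all three lines, over a short concentration range to allow for different uptake. These treatments bypass reduction and should show which component reproduces the parental increase, or whether both are needed. It is quite clear that the present result cannot make that choice, and the comparison costs far less than a misdirected synthesis round.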